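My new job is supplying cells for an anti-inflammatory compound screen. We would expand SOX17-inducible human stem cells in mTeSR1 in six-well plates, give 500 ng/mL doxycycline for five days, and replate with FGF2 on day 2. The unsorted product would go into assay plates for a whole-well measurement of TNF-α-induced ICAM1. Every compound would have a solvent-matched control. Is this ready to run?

Most people would ask whether the solvent affects ICAM1, but the matched controls cover that.

I'm less comfortable with how the starting material is raised, which we've treated as mere supply. Nutrition leaves a physiological imprint that can persist well into a standardised procedure. I remember that cultured rat visceral fat responds to the hormone angiotensin II when taken from fed animals at midday, yet seems unresponsive if they were fasted, probably because a relay protein has run low.

Our equivalent of the donor's diet is the expansion medium. Coming straight from mTeSR1, a third to a half of the cells may fail to become CD31+CD34+. With no sorting, they would all enter the assay, and I could credit a compound with acting on endothelium when it was acting on something else in the well.

So it isn't ready. SOX17/FGF2 conversion can reach roughly 90% purity when the stem cells have first spent several passages in albumin-free E8. Nobody knows whether albumin is responsible, and our line may gain less than the one behind that estimate. I'll allow three passages in E8 and run a small conversion alongside the original culture, keeping induction and harvest day identical. If CD31/CD34 co-staining confirms the gain, I'll bank the adapted cells for the whole screen.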